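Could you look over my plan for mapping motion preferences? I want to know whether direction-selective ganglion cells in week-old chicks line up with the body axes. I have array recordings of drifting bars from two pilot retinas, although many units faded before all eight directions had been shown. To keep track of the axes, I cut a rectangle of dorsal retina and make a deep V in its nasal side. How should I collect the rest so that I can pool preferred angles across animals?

Give up the V and the rectangle first. Both leave corners, and in chick retina these tend to launch spreading depression. This wave of depolarisation crosses your piece in roughly a minute and may explain the fading. If it arrives midway through a series, the earlier directions can look preferred simply because the cells were still responding.

Keep your axes on paper instead. Sketch the slab as it lay in the eye, and update the drawing at every flip or turn. Mark any places that fold when you flatten it. Then, in oxygenated, high-magnesium Ringer, cut a smooth oval about 2–3 mm long that misses all those places. Go smaller if you must. Draw its final position on the array, after smoothly trimming off whatever the forceps held.

Interleave the directions and insert regular test flashes. Pool angles only from pieces with steady flash responses and no moving milky front.

The case against corners comes from bench experience and has not been quantified, so note where any wave begins and compare that spot with your sketch.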